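A yeast geneticist would naturally expect the two strongest DNA-nicking guides to expand a repeated gene fastest. Yet a strong guide can do better with a weaker partner, possibly because simultaneous breaks obstruct repair. The general point is that extra effort can reduce output.

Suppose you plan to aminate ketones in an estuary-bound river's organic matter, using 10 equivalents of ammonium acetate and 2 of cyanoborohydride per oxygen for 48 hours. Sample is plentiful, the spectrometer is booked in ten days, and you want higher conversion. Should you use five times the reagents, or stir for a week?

The first option intensifies a step that already works, which risks carrying it past its peak. The parts match in pattern only:

| Yeast | River sample |
|---|---|
| Nicking strength | Reagent dose |
| Two strong guides | 50/10 equivalents |
| Fewer added repeats | Fewer amines, so ketones are missed |

Choose the week. For unknown reasons, moving from 10/2 to 50/10 roughly halves the nitrogen-containing signal, almost to the level of a fivefold underdose. The benefit of time is a separate fact about this reaction: at 10/2, expect conversion to rise from about a third to about half, while carbon recovery falls to around 60%. Your supply can bear that loss. Include lower and higher doses and reagent-free controls to confirm your material's optimum.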